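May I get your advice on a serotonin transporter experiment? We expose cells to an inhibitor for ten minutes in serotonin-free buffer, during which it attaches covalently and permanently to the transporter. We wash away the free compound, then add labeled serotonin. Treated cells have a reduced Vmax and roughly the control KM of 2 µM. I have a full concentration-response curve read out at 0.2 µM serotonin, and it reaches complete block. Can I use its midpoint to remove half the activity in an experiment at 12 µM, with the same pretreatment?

Yes, the midpoint should carry over, and your saturation curves have the usual interpretation of fewer working transporters.

A reduced Vmax with a seemingly stable KM deserves suspicion when an inhibitor binds reversibly during uptake. In that setting, raising serotonin shifts transporters toward the inward-facing state, and a compound that prefers this state inhibits more strongly. Imprecise KM estimates can disguise the effect, so potency has to be measured at low and high substrate.

Your compound attaches permanently, and the excess is gone before serotonin arrives. The inactivated fraction is therefore already fixed when transport starts. Serotonin cannot recruit more inhibitor, and the unmodified transporters work normally. You can proceed as follows.

1. Subtract nonspecific uptake from your existing data and divide by the specific uptake of vehicle-treated cells that went through the same washes.

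2. Fit remaining activity against pretreatment concentration. Read off the concentration that leaves 50%, along with its confidence interval.

3. Treat the experimental cells at that concentration for exactly ten minutes. Keep temperature, buffer, volume and cell density the same, because the extent of a covalent reaction depends on the exposure conditions. This is where care will matter most.

4. Wash as before and start uptake after the same delay, so that delivery of fresh transporters to the surface does not change the active fraction.

5. Measure uptake at 12 µM serotonin over an interval in which it is linear, including your normal vehicle and background wells. Absolute rates will be higher than at 0.2 µM, but treated cells should still run at about half the control rate.

6. Report the value as the concentration producing half inactivation after a ten-minute pretreatment and washout. It depends on exposure time, so it should not be presented as an equilibrium affinity.

There is no need to repeat the titration at several serotonin concentrations.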